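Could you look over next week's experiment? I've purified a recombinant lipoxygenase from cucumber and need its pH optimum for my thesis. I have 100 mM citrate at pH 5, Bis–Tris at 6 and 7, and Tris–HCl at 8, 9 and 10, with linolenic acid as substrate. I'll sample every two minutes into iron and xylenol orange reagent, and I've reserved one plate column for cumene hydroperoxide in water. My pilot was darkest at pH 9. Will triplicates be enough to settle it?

Triplicates are reasonable, but your most valuable addition is six standard curves, one for each reaction buffer. This reagent's sensitivity depends on what the sample arrives in, even though its acid overwhelms the buffer. Across your Tris range, signal per micromole may roughly double. Your pilot could therefore be darkest at pH 9 while the enzyme works fastest at 8, and standards in water would carry that mistake into your thesis.

Start by setting aside enough of each buffer for both reactions and standards. In all six, prepare 0, 15, 30, 45, 60 and 90 µM cumene hydroperoxide, keeping the buffer concentration equal to that in the reactions. Include a substrate control lacking enzyme for each. If you add pH points later, give them curves too, and stay away from phosphate because it binds the iron.

On the day, prepare 9:1 methanol/water containing 2.0 mM ferrous sulfate, 440 mM perchloric acid and 0.29 mM xylenol orange. Use 150 µL per 30 µL aliquot, and read every well at 570 nm after 15 minutes of development at room temperature.

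Next, fit six slopes, leaving out any region that bends. Convert each time point using

concentration = (reaction absorbance − control absorbance) / slope in that buffer at that pH.

Plot concentration against time, and locate your optimum from the initial rates.

Your values will be cumene equivalents, probably about 20% below the true linolenic hydroperoxide concentrations. For absolute rates, run the two standards side by side and scale by the cumene slope divided by the product slope.

Please don't borrow correction factors. The buffer effect has had little testing, and that was with cumene hydroperoxide. Instead, add a known quantity of your actual product to all six buffers and confirm that your calculation recovers it. Once it does, you can defend whichever pH comes out on top.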